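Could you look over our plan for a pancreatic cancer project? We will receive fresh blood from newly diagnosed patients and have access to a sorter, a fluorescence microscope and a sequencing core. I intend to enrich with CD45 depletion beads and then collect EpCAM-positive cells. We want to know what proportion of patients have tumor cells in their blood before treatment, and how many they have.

Drop the depletion beads. Imaging shows CD45 on some circulating tumor cells in pancreatic cancer, so removing CD45-positive cells can lower counts and could make a positive patient look negative. You cannot correct afterward, because across settings their share runs from none to most.

1. Prepare mononuclear cells from 5 mL of fresh blood and block Fc receptors. Begin with several patients and equal volumes from healthy donors.

2. Stain for viability, nuclei, EpCAM and CD45 in separate channels. Combine CD3, CD14, CD16, CD19, CD20 and CD56 in one further channel to mark leukocyte lineages.

3. Sort live, EpCAM-positive, lineage-negative cells, noting CD45 only to classify them. This gets back part of what the beads would take, although its yield and purity have yet to be established.

4. Send EpCAM-positive, lineage-positive events to a second tube. This matters for you because some imaged pancreatic tumor cells in blood carry CD16. Expect nontumor cells in that tube as well.

5. Examine both tubes for live, nucleated, single cells that look malignant. Report each subset that exceeds healthy background as candidates. If the CD45-positive events are missing, match background, or prove to be leukocytes or doublets, score that subset as zero.

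6. Where possible, compare single-cell copy-number profiles with the same patient's leukocytes, since appearance can mislead. About three quarters can fail sequencing quality control, so sort around four cells for every profile you need.

7. Before believing an empty gate, grow tumor cells for about 16 hours across a permeable insert from leukocytes. Verify that they are CD45-positive and lineage-negative, spike them into blood, and confirm that your procedure recovers them.

Some draws will contain only CD45-negative tumor cells. Keep collecting both tubes for every patient, even if your first samples are among those.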